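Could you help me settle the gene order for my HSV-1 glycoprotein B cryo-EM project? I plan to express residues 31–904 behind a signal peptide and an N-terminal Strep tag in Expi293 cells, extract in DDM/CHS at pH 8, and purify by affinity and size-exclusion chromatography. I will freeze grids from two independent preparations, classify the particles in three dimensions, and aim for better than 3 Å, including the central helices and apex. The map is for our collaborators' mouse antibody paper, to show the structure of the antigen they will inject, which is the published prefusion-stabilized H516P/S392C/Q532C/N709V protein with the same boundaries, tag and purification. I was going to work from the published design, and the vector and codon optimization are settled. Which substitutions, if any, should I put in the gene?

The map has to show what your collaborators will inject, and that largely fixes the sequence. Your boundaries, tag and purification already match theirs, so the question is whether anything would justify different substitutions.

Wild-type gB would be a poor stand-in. It differs from the antigen at four positions chosen specifically to influence conformation, so you could not assume that the two proteins look alike. Keeping only some of the substitutions, or moving the disulfide, would leave you with the same doubt.

Does it matter that a protein called prefusion-stabilized might not match the native prefusion state? Mutations that prevent a rearrangement can stall a protein partway through it, and a proline could alter the central helices and the apex above them. For a project on how native gB is held shut, that possibility would count against copying the design. But your collaborators have already chosen what to inject, and your job is to show its structure. If their protein turns out to be partly open, an accurate map should be partly open too.

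So order the published H516P/S392C/Q532C/N709V sequence with the boundaries and tag you have settled on, and let the classes from your two preparations determine how you describe its conformation.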